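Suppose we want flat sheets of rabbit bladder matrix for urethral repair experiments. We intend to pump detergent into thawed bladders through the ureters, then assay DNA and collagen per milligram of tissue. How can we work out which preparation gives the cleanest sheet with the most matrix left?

Begin with the fluid. Whatever enters must leave or accumulate, so a narrow exit such as the urethra lets the bladder fill. Distension sounds helpful for penetration, yet in thawed rat bladders it leaves two to three times the DNA per wet weight, and a third to a half less collagen, compared with drainage through a cut apex. Rabbits may or may not behave alike, so the outlet is the first thing to test.

Next consider the denominator:

DNA per wet weight = DNA per dry weight × (dry weight / wet weight).

Water content alone can therefore move the reading, and the comparison needs dry weights.

The procedure follows. Cut the apex off a few bladders and leave a few whole. Give both groups the rat schedule as a starting point: 3 ml/min through both ureters, with 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS and thorough washing. Compare DAPI staining, wall thickness, DNA and collagen. If the open bladders win, cut the rest. If they tie, use the more convenient shape.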